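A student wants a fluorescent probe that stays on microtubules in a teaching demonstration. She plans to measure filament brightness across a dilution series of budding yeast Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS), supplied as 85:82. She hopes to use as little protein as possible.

Use Dyn1 3097–3220 grafted onto SRS's own coiled coil.

1. Why replace the supplied fusion? Four extra residues give it the weak 89:82 stalk register despite its name. Its microtubule affinity is roughly one-ninth of the graft's.

2. What if she wants the native stalk? She should cross-link 3019–3309 through K3077C/A3250C for full strong binding and avoid reducing agents, which break the disulfide.

3. What should she build for this demonstration? She should keep SRS's globular body and fuse 3097–3220 directly between 23 outgoing and 29 returning helix residues.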